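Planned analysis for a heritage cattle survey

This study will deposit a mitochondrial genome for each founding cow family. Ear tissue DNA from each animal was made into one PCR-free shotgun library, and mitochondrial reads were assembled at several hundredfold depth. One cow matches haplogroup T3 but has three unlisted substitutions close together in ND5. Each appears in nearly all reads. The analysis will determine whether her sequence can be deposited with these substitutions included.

The three substitutions will undergo routine variant review. Clustered surprises call for more when a genome is pieced together from individually amplified fragments, because a tube mix-up can leave even most of the assembly belonging to another animal. One then returns to the extract to test the majority as well as the outlier. Here, ND5 and everything around it were read from the same shotgun library, so that kind of patchwork had no opportunity to form.

Reads will be aligned to the nuclear and mitochondrial references together to reduce interference from nuclear copies. After removing duplicates, we will require good base and mapping quality, support in both orientations, and varied read start positions. We will confirm that depth across ND5 resembles that of its neighbors and that the same three calls do not recur in unrelated families.

If these conditions hold, the genome will be deposited as T3 with three private variants. Any doubtful position will be resolved by a targeted PCR and Sanger sequencing.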